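In separated domains of ApPKS, a duck iterative type I polyketide synthase, the acyl carrier protein (ACP) is loaded by its acyltransferase (AT) yet gives no detectable condensation product with its own ketosynthase (KS), whereas *Escherichia coli* ACP gives product. This happens with both KS and KS-AT fragments, and changing ACP boundaries, time, temperature or substrate concentrations does not help. Testing only the native carrier would make an active KS look dead.

The detached ACP may contact the KS poorly, unlike the naturally free-standing bacterial carrier. Alternatively, the ketoreductase (KR) needed for detection may fail to reduce product on the native ACP.

Whether other synthases share this rescue isn't established, so compare both carriers when first assaying any untested split synthase. This recipe is workable:

1. Match the carriers' concentrations of holo-ACP, the form bearing the phosphopantetheine arm.
2. Verify carrier loading and KS priming by mass spectrometry or radiolabeling. Some ACPs malonylate themselves while others need AT, and some KSs are primed by acetyl-ACP rather than acetyl-CoA. If either step fails, first try adding active AT or preloading apo-ACP using acyl-CoA and the transferase Sfp.
3. Mix 100 µM ACP, 5 µM KS or KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Include controls without KS and with the KS inhibitor cerulenin.
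4. Incubate 50 µL for three hours at room temperature.
5. Release product with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry, treat with methoxyamine and silylate. Identify 3-hydroxybutyrate by GC-MS against a standard.

If only *E. coli* ACP works, confirm that a KS active-site cysteine-to-alanine mutation abolishes product, excluding contaminating host enzymes. Before blaming KS contact, omit KR and look for native acetoacetyl-ACP. Use phosphopantetheine-ejection mass spectrometry to resolve its 2 Da difference from malonyl-ACP. Finding it points to failed reduction, so assay without KR. Absence is inconclusive because it is unstable. The rescue demonstrates one condensation, without establishing the native rate or final product.

If neither carrier works, check that KR reduces each acetoacetyl-ACP, then suspect the KS fragment and try the intact enzyme. Mycocerosic acid synthase's excised ACP crosslinks well with the intact enzyme but poorly with KS fragments, while *E. coli* ACP crosslinks poorly with that intact enzyme. Crosslinking does not measure condensation, so judge carriers by product.

No substitute is needed for studying an active intact synthase, or for measuring AT transfer with no-AT and no-ACP controls. Whenever the native excised ACP gives product, as it does in several other synthases, keep it.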